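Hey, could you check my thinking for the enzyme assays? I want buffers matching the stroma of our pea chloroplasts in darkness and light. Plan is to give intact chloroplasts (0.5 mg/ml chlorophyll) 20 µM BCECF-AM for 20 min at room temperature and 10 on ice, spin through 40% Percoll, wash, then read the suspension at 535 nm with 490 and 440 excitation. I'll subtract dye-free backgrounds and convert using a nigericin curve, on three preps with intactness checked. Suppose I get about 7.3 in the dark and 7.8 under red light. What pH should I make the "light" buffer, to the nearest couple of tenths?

BCECF-AM crosses membranes as an uncharged ester. Once esterases cleave it, it carries four or five negative charges and stays largely where it was released. In an intact chloroplast, the first large, enzyme-rich compartment it reaches is the stroma, and your Percoll spin and wash remove broken chloroplasts and external dye. The 490/440 ratio then cancels most differences in loading, while the nigericin curve, run on loaded chloroplasts in high potassium at the same density, accounts for the optical effects of all that chlorophyll.

The one place I paused was the thylakoid lumen. It acidifies in the light, so any dye there would pull your reading below the true stromal value. To matter at your precision, it would need to hold roughly 5% of the dye or more. But the lumen is only a small fraction of the chloroplast's volume, and the ester would have to get through the stroma uncleaved and then be hydrolysed inside the thylakoids. Dye already cleaved in the stroma is too highly charged to follow readily. Nor should the pH gradient concentrate it there, since an acidic compartment traps weak bases, and BCECF is an acid. I would therefore expect too little lumenal signal to change your choice of buffer.

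Your supposed values also make physiological sense. Pumping protons into the thylakoids should take the stroma from a little above neutral to around pH 8, and a rise of half a unit fits that. BCECF is less sensitive at 7.8 than near its pKa of about 7, but it is still usable to a couple of tenths.

Make the light buffer pH 7.8 and the dark buffer pH 7.3. HEPES-KOH covers both, so you can keep the buffer species the same, and you should adjust each at your assay temperature.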